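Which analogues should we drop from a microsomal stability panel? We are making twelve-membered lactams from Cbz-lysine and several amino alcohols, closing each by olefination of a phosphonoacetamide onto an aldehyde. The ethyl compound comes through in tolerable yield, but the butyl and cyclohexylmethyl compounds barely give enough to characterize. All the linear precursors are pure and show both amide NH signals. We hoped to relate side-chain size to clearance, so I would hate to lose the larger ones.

Uneven yields like these arise when a chain with two secondary amides has to form a twelve-membered ring. Such precursors close reluctantly, to an extent that varies with the side chain. Trimming the panel now would let a fixable synthetic problem decide which compounds you test.

Remake them from one shared intermediate bearing 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen. Install it by reductive amination of Nα-Cbz-lysine (1.3 equivalents of the benzaldehyde, NaBH₃CN, acetic acid, methanol, 40 °C, overnight), and then phosphonoacetylate that same nitrogen. Split the batch among your amino alcohols, oxidize, and add each aldehyde slowly to zinc triflate, TMEDA and triethylamine in THF, finishing around 5 mM. Alkyl side chains generally close in high yield this way, though you should try your worst one first.

The two amides are not interchangeable. Dmb on the one next to the aldehyde can give no macrocycle, presumably because obstruction cancels any gain from folding.

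Before the assay, remove Dmb and Cbz with 9:1 TFA/thioanisole (50 °C, four hours), and cap every amine identically.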